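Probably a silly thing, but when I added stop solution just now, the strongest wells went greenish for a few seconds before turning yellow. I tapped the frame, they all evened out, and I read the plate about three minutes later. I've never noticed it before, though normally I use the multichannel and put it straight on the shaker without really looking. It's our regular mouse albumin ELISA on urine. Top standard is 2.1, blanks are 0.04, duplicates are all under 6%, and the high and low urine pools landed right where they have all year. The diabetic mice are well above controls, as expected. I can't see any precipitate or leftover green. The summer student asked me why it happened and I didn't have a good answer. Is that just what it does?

Yes, that's just what it does. The enzyme turns the TMB substrate into a blue product, and the acid in the stop solution converts that to the yellow form you read at 450 nm. Until the acid has mixed through, the well contains both, and blue plus yellow looks green. The strongest wells show it most because they have the most blue to convert, and your shaker normally clears it before you look.

Tapping the frame was the right thing to do. The wells were evenly yellow when read and your controls were on target, so use the results as they are. On the next plate, let the student watch the top standard as the stop goes in.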